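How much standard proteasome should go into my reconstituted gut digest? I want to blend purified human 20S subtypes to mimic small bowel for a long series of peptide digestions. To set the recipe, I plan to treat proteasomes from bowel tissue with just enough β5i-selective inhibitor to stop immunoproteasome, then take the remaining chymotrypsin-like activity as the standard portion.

Your remainder sums standard activity and anything incompletely blocked. With PR-957, purified human β1–β2–β5i intermediates need a higher dose than other β5i particles, so your recipe could get too much standard proteasome.

Titrate that intermediate and standard proteasome with your substrate. If your dose falls short, I'd first try raising it while sparing standard β5. I'd change my mind, and measure β5i with an activity probe, if a β1 inhibitor removed the intermediate's leftover activity or no selective dose emerged. Hold off blending until you have confirmed the remainder's source.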